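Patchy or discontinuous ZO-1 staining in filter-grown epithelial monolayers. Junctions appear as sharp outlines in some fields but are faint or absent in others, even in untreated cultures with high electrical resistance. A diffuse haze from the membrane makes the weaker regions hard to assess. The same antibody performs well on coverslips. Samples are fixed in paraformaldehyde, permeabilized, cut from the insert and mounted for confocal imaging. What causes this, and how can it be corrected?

The likeliest cause is that the cut membrane is not lying flat. ZO-1 occupies a very thin apical band, so ripples or differences in cell height move it out of the confocal section. High resistance argues against real junctional gaps. To check, take a z-stack through a weak field at 0.3 to 0.5 µm steps. If continuous outlines appear at another depth, the staining is fine. Project only the slices containing junctions, which also excludes much of the haze.

For flatter mounts, stain in the intact insert, then cut with a fresh scalpel and trim off the curled rim. Mount cells up, directly beneath a No. 1.5 coverslip, in a setting antifade medium. Avoid pressing on the cells or letting them dry.

If outlines are missing at every depth, suspect poor antibody access, since filter-grown cells are taller and denser than those on glass. Limit fixation to 10 to 15 minutes in 2 to 4% paraformaldehyde, permeabilize with 0.2 to 0.5% Triton X-100 for 10 minutes, and apply primary antibody to both sides overnight at 4°C. If that fails, try methanol at −20°C for 5 to 10 minutes, which often suits ZO-1 but spoils phalloidin staining. A nuclear counterstain will reveal whether any remaining blank patches are piled-up cells or areas scraped off during handling. Rinse with PBS containing calcium and magnesium before fixing to keep junctions intact.

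The haze usually comes from membrane autofluorescence, scatter or trapped antibody. Compare an unstained filter with a secondary-only control. If both are hazy, use a far-red secondary and a pinhole of one Airy unit, and consider clear polyester inserts if yours are translucent polycarbonate. If only the secondary control is hazy, dilute and spin the antibody, block for an hour in 5% normal serum, and wash both chambers longer.

One filter cut into pieces after fixation lets you compare permeabilization conditions on the same monolayer before committing experimental samples.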